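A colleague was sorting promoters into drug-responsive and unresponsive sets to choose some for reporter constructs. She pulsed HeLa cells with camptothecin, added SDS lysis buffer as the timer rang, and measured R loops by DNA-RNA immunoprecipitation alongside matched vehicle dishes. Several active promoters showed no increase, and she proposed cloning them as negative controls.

Those promoters may be false negatives. SDS denatures trapped topoisomerase I while the DNA is still cut, leaving nicks that seem to let induced hybrids escape during purification. Vehicle dishes have few trapped complexes, so matched handling offers no protection. Before cloning, she should repeat the pulse, rinse with PBS, and leave every dish in drug-free medium at 37°C for 15 minutes so the DNA reseals before lysis. That timing has limited support, so she should compare it with immediate harvest in her cells, then reclassify the promoters.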